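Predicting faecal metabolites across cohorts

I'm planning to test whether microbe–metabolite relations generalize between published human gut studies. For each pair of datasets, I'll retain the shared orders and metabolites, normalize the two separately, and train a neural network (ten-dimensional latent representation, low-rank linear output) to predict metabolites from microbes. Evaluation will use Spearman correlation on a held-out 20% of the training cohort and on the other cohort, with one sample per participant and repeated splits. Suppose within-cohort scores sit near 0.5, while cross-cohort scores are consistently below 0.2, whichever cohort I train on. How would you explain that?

My first thought is whether the network itself could cause the drop. A ten-dimensional bottleneck limits what it learns, but the same model reaches 0.5 on unseen participants, so ordinary overfitting or inadequate capacity cannot explain the gap. Spearman correlation for each metabolite ignores simple shifts in output scale. Another model might transfer slightly better, but I doubt it would recover 0.3 or more across pairs and in both directions.

Next I picture a butyrate molecule. Its abundance depends on what the host ate, which strains fermented it, and how long the colon had to absorb it. After defecation, fermentation continues on the bench until freezing, and the molecule may then be lost during drying or extraction. Its history is fairly uniform within a study but differs between studies, which could reorder samples in ways that separate normalization cannot undo. Meanwhile, the same order name can cover quite different producers.

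I would read the result as real failure of these order-level relations to transfer between datasets. The likeliest explanation is a mixture of differences in populations, diet, disease and constituent species, together with handling and measurement. These scores cannot apportion those causes, so I would report the associations as largely study-specific without claiming that the underlying biochemistry differs.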